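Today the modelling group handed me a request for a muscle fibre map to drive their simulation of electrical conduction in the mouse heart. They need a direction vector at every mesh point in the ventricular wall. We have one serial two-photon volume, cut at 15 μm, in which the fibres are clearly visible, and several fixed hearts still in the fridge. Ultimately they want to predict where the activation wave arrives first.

Their wave will follow my vectors, and gradual plane drift would bias those while leaving the images smooth. Even 2 μm per cut tips a vertical fibre almost 8°. Aligning on muscle would confuse drift with real fibre slope, so I need a fresh heart embedded among plenty of fluorescent 90 μm beads. Spheres can't slant, which makes their centre shifts between sections a measure of drift. I'll fit every plane's offset jointly to those shifts, anchor one plane, subtract, and check that unused beads stand straight before computing any vectors.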